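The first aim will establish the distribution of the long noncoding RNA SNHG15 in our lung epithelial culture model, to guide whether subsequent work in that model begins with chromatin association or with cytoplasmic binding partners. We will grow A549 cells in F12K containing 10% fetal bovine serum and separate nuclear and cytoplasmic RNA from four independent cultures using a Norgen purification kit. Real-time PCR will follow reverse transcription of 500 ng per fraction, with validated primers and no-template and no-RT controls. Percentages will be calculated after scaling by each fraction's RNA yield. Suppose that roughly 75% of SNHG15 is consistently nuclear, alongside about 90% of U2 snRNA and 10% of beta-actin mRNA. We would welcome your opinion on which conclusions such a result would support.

Let's start with the bookkeeping. Equal 500 ng inputs overrepresent whichever fraction yields less RNA, usually the nucleus, but scaling by yield corrects that. U2 at 90% nuclear and beta-actin at 10% show good separation. To make a mostly cytoplasmic RNA look 75% nuclear, we would need about half the cytoplasm or more carried over, which beta-actin excludes.

Could an immortalised line distribute SNHG15 differently from normal airway cells? It could, but we are choosing experiments in A549 itself. Even a large difference from primary cells would leave that decision unchanged.

We might also ask whether we are counting unspliced precursor, since SNHG15 hosts an intronic snoRNA. To bring the mature RNA down to an even split, precursor would have to supply two-thirds of the nuclear signal. That is unlikely for a normally processed transcript, and primers spanning a splice junction would exclude fully unspliced RNA. We need only state which forms our validated amplicon detects.

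We can conclude that SNHG15 is predominantly nuclear in A549 under these conditions, at about three to one, and that chromatin association is the sensible place to begin. The cytoplasmic quarter exceeds the 10% seen for U2, so a smaller cytoplasmic pool is probably real. Nuclear location does not itself establish chromatin binding or function, so our first follow-up should separate chromatin from nucleoplasm.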